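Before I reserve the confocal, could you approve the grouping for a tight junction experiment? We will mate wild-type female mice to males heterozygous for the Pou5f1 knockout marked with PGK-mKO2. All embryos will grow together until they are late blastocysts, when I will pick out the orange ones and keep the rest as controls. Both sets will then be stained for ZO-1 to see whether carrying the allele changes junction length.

Go ahead with that grouping. Dark embryos make poor controls when they are picked before the reporter has brightened, and in this mouse line paternal PGK-mKO2 is weak until the 8-cell stage. You will be choosing late blastocysts, which are well beyond that period, so normal sorting by colour applies and no additional validation is needed. Assign orange embryos to the carrier group and the remainder to the wild-type group. Fix and stain them side by side, measure junction length with the same settings, and reserve the confocal as planned.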